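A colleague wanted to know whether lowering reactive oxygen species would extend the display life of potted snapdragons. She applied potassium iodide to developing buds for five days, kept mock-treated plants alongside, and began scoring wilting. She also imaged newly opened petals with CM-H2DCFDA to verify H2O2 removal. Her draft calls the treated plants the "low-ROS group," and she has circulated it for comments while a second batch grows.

The label claims more than one dye can support. Prolonged iodide treatment can shift the balance between species: mature Arabidopsis petals lose H2O2 signal but gain superoxide signal. That evidence comes from images, and results elsewhere are inconsistent, so she needs to find out what snapdragon does.

The essential addition is a superoxide stain. She should split matched petals from the second batch between her existing assay and 40 µM dihydroethidium for 30 minutes, exciting the latter at 514 nm and collecting 520–600 nm. Its gain should be set on iodide-treated petals and then locked, since settings chosen on mock could saturate. A group treated with 5 mM n-propyl gallate should be dimmer and would check that the stain responds.

She should then report a background-subtracted treated-to-mock ratio for each dye, treating both as relative indicators. If dihydroethidium exceeds one, "low-ROS" should become "iodide-treated," with both changes described. Any effect on wilting could not be credited to peroxide removal alone, although the staining would not prove superoxide responsible either.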